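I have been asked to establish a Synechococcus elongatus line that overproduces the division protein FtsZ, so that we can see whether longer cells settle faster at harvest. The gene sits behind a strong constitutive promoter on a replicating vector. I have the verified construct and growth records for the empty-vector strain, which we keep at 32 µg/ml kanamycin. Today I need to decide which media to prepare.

My first thought is to make everything at 32 µg/ml. But that dose suits cells whose plasmid is harmless, and excess FtsZ disrupts division. If stronger selection favors more plasmid copies, the antibiotic could push the protein to a lethal level. I should plan for a ceiling around a tenth of the usual dose. Even a fivefold cut could cost me every flask.

I will start the main culture at the empty-vector dose divided by 15, or roughly 2 µg/ml, with a backup below that. I will also pour some low-dose plates for recovering transformants, although that is only a precaution and I have no established plate dose.

Next I need a series at 32, 16, 8, 4, 2 and 1 µg/ml. Plasmid-free cells get the same series, so I can see where selection stops working. Any second host will need its own series, especially one with less native FtsZ, which might tolerate more.

Above all, I must not pick a winner from the first green flasks. A dose around four times the sustainable one can look fine at first. I will take everything through several subcultures, spinning down a sample at each transfer. Blue supernatant will mean that cells have burst and released phycobiliproteins.

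I will keep a dose that allows repeated growth without lysis and retains the plasmid. If plasmid-free cells survive there too, I will work from early passages and check the plasmid often, without raising the kanamycin into the lytic range.

Finally, having the plasmid does not prove overproduction. I need an FtsZ immunoblot against the empty-vector strain grown at the same low dose, and that control goes into the settling assay too.

The copy-number explanation is unconfirmed, and these ratios are borrowed from BolA in Fremyella. My own passages will have to set the threshold.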